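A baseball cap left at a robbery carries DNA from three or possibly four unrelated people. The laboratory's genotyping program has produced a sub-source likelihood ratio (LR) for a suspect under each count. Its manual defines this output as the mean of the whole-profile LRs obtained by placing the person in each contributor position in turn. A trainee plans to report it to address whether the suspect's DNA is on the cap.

1. When can a figure labelled "sub-source" give misleading support?

Trouble arises when locus results are multiplied without keeping the person in a consistent contributor position. MaSTR's Simple LR works this way, probably allowing matches to different components along the profile. With an overestimated contributor number, it can exceed 1 for people who left no DNA. MaSTR users should therefore choose its Overall LR, even though that has been called "sub-sub-source".

2. Is that cause present in the cap analysis?

No, it is absent. According to the manual, this program completes the whole-profile calculation for each position before averaging. For N contributors, positions i and loci l, that is (1/N) × Σᵢ Πₗ LR(i,l), which is already the formula for the Overall LR. The calculation determines what a statistic means, whatever name the software gives it.

3. What should the trainee do?

The trainee should go ahead and report the sub-source LR, with no substitution or further division by N. As with any mixture of uncertain size, the report should say whether the conclusion differs between three and four contributors.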